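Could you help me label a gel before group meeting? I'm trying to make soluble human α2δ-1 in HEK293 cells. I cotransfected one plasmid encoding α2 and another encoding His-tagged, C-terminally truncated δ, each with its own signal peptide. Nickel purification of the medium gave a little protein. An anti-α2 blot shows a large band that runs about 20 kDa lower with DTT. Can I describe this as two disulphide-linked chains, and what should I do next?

Faster migration after reduction does not always mean that a chain has left, because soluble α2δ-1 made as one precursor can shift by about 20 kDa while mostly uncleaved. That ambiguity requires a continuous α2δ polypeptide. Your chains are encoded on separate plasmids, so no such precursor exists and the ordinary reading applies.

Label the upper band "disulphide-linked α2 and δ" and the reduced band "α2". Recovering α2 through the tag on δ supports their association, and a larger species that survives SDS but yields to DTT fits a disulphide link. Give the sizes as apparent values, since glycans affect migration. Describe the complex as assembled from coexpressed chains, as no cleavage between them was involved.

You do not need intact mass measurements to exclude an uncleaved form. Carry on with normal preparation: scale up the culture, repeat the nickel step, and use size-exclusion chromatography to remove aggregates and excess free δ. Check the purity of the pooled peak on a stained gel, then test its activity in the assay you intend to use.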